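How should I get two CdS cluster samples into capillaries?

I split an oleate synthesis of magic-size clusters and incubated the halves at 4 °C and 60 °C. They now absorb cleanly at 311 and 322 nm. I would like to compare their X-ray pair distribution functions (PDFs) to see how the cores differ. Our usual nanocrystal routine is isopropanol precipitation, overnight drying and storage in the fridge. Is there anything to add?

A PDF includes every particle in the capillary, including any created during cleanup. Purifying oleate clusters can generate ordinary quantum dots, whose longer-range correlations make the cores seem bigger and better ordered. Your present spectra cannot rule that out.

I would remake both samples from cadmium phenylacetate, adjusting for its solubility and reactivity. These clusters tend to survive isolation, although labs disagree and the evidence is qualitative. Test a small portion first, taking spectra before washing, after every wash and once dry. You want a stationary peak about 10 nm wide, with nothing growing on its red side. Try an aprotic antisolvent too, since alcohols can favor the 311 nm form, and stop washing once free ligand is gone.

The fridge could also erase your comparison. Dry material can go from 322 to 311 nm at 15 °C and back at 50 °C. Find out how quickly yours changes, vacuum-dry rapidly and control each sample's temperature until scattering is finished. Then retake both spectra, and suspect dots if sharp correlations persist beyond 20 Å.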